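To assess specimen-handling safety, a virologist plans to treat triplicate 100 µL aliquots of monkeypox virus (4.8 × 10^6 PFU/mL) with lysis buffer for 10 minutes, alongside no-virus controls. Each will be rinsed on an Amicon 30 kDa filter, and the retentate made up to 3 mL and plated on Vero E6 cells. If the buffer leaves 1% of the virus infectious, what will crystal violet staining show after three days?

Each aliquot contains 4.8 × 10^5 PFU, so 1% survival leaves 4,800 PFU, or 1,600 PFU/mL in the final 3 mL before any handling losses.

Centrifugal ultrafiltration was developed for soluble proteins. It relies on the material being larger than the pores, tolerating concentration and coming back off the membrane. Monkeypox virions, roughly 200–300 nm across, are far too large to pass a 30 kDa filter, and mature poxvirus particles are physically robust. They could, however, adsorb or clump, making physical loss look like inactivation. To erase the signal, recovery would have to fall to roughly 0.02–0.1%, depending on how much is plated. Here the virus is collected from above a low-binding membrane and never has to travel through it. Even a severe 90% loss would leave about 480 PFU. Untreated virus processed identically would measure recovery for a formal log-reduction claim, but loss is very unlikely to hide this much survival.

The method also relies on the unwanted chemicals passing through. Guanidinium salts do so readily, whereas some detergent micelles are retained and could strip the cells, mimicking viral damage. Rinsing and dilution reduce that risk, and the buffer-treated no-virus controls would expose it. Provided those monolayers remain intact, toxicity is not a credible explanation for widespread clearing.

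Crystal violet should therefore show obvious infection in all three replicates. Vero E6 cells are permissive, and three days is sufficient for small monkeypox plaques to appear. With hundreds to thousands of PFU per well, the stain should reveal numerous clear holes, probably merging into extensive monolayer destruction and too crowded to count, beside uniformly purple no-virus controls. A 99% reduction would read plainly as failed inactivation.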